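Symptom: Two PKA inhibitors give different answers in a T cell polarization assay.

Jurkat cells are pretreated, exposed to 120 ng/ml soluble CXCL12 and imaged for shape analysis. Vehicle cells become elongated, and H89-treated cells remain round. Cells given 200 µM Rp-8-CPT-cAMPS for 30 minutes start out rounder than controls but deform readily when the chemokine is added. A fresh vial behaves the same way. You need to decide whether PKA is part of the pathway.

Likely cause: The stimulus may be too strong for the antagonist. Unlike H89, which competes with ATP, Rp compounds compete with cAMP. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP level that half-activates PKA. In CEM T cells, CXCL12 produces a quick, transient cAMP rise despite acting through Gi. Writing off the H89 result as nonspecific could therefore hide a real role for PKA.

Remedy:

1. Lower the chemokine first, as this matters most. Leave the antagonist unchanged and try 60, 40 and 30 ng/ml. Work at a reduced dose that still clearly deforms vehicle cells. If you also use coated ligand, titrate it separately.
2. At about five minutes, calculate roundness as 4 × area/(π × major axis²). Give every treatment its own unstimulated sample and ask whether the induced change shrinks. Otherwise, rounding at rest can pass for inhibition.
3. Record cAMP and PKA biosensors at ten-second intervals after adding ligand. Expect signals within roughly half a minute and deformation at around two minutes. Use BAPTA-AM (20 µM, 30 minutes) to see whether calcium drives part of the cAMP rise. Avoid forskolin as a mimic, because its large, sustained rise rounds T cells.
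4. At the full chemokine dose, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. It detaches type II PKA from anchoring proteins, so cAMP cannot outcompete it.

Interpretation: Accept a contribution from PKA when activation comes before deformation, the antagonist inhibits at the lower dose, and Ht31 also inhibits. Give both doses in your report. Short of that, describe the disagreement as unresolved.

Limits: Support comes largely from drugs in one cell line, competition has not been measured directly, and H89 may have additional effects. Check whether the PKA biosensor still responds to 120 ng/ml with antagonist present. If it stays suppressed while cells deform, investigate H89's other targets.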